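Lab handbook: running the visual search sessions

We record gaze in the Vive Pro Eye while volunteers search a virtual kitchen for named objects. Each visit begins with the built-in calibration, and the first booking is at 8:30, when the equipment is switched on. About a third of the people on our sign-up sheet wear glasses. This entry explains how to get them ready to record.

1. Warm the headset beforehand, because cold lenses fog. Check that glasses and headset lenses stay clear when worn.
2. At every fitting, fold the bottom rubber flaps down, away from the lenses. Glasses can push them over the infrared illuminators, even while the picture looks fine.
3. Calibrate with glasses on. After a failure, recheck flaps and fog and retry before dismissing anyone. These fixes rest on informal experience, but generally work.
4. Validate against known targets, since glasses still reduce accuracy and precision.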